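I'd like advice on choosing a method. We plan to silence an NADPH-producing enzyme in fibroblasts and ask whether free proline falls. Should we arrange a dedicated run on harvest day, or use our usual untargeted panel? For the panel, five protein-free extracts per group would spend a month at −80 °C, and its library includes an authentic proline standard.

A month between extraction and measurement matters when something in the tube can still react, because the starting compound dwindles and its products build up. This probably explains why untargeted profiling can point the wrong way for the NADP pool, whose direction needs confirming in fresh samples with a targeted assay.

That process needs an unstable compound or an active enzyme, however. Although your knockdown concerns NADPH, you are measuring proline, a stable amino acid, and the enzymes will have been removed.

Use the usual panel. Identify the peak against the standard, randomize the injections, normalize as you normally do, and report the change in proline. A dedicated run is unnecessary.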